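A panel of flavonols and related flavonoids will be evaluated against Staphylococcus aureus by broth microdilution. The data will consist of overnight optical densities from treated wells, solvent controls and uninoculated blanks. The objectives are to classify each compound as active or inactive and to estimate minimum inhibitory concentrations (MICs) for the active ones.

No compound will be classified as inactive until all wells of a twofold series spanning 8–512 µg/mL have been read. Testing only the top is insufficient, since certain flavonols lose their effect one or two doublings above the MIC. Testing only the bottom would miss compounds that need higher doses. Solvent will be held constant.

Inhibition will be computed per concentration as 100 × [1 − (test − compound blank)/(solvent control − medium blank)]. Any value of 50% or more will qualify a compound for follow-up, even when higher doses fail.

Follow-up will cover 2–512 µg/mL, extending downward if the lowest well is inhibited. The MIC will be the lowest concentration that reproducibly prevents growth, and higher concentrations permitting growth will be listed beside it. A "greater than" result will be assigned only when the whole series grows.

Support for these reversals is narrow, and results conflict across laboratories. We will therefore verify each one in our own strains with a repeat series, measuring OD600 every hour for 24 hours.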